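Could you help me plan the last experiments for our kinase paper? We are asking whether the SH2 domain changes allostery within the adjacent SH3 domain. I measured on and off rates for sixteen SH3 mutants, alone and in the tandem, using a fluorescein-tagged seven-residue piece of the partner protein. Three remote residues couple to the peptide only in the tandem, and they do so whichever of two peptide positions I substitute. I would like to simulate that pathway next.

Put a longer ligand ahead of the simulations. Your two substitutions share the same truncated peptide and dye, so their agreement cannot show that the couplings would survive extension. Remote couplings can disappear with a longer peptide that binds about equally well. How often this happens is unknown, so test it on your SH3.

1. Add native flanks to reach roughly fifteen residues, keeping your substitutions. Run both lengths against both constructs, covering the wild type, your three hits and some uncoupled controls.

2. Derive each Kd as koff/kon, pairing phases from one conformation and noting which.

3. Evaluate RT ln[(Kd of protein mutant × Kd of peptide mutant)/(Kd of wild-type pair × Kd of double mutant)]. Specify that negative values mean extra weakening.

4. Subtract SH3 from tandem at each length, with replicate cycles and propagated errors. Distrust gaps below about 0.2–0.3 kcal/mol.

5. Simulate the differences that hold at both lengths, and describe the others as particular to one ligand's complex.

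If the maps change, relocate the fluorescein to learn whether the added residues or the displaced dye caused it.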